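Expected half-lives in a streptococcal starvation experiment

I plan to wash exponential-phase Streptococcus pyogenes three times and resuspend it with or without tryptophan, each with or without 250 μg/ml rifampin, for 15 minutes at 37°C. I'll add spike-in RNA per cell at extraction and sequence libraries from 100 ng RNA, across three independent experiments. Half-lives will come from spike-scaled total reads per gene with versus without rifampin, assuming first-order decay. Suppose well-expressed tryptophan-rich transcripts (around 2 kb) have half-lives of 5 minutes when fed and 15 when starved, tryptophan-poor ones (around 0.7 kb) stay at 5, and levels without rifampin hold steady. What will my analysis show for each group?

Your analysis will show tryptophan-rich transcripts stabilised about threefold by starvation, from roughly 5 to 15 minutes, while tryptophan-poor transcripts stay near 5 minutes in both conditions.

Fifteen minutes in rifampin leaves 12.5% of a transcript with a 5-minute half-life and 50% of one with a 15-minute half-life. The per-cell spike-in preserves those fractions despite the fixed 100 ng input, and the steady untreated levels stand in for time zero. Each half-life is then 15 minutes divided by log2(untreated/treated).

You might wonder about using total reads when one group is nearly three times longer. Longer transcripts do yield more reads, but each gene is divided by itself, so length cancels. Length also enters because polymerases already transcribing carry on after rifampin is added. At roughly 20 to 50 nucleotides per second, that delays decay by under a minute averaged over a 2 kb transcript, inflating its estimate by only a few percent. That is far too little to create or hide the threefold stabilisation.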